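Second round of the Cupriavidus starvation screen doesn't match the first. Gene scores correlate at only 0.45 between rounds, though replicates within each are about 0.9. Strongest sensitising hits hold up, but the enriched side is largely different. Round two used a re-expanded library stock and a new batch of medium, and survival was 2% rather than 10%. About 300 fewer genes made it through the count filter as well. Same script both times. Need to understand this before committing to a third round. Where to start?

My best bet is that the harsher kill changed the selection, with the re-expanded stock adding skew. Replicates at 0.9 point to a systematic difference, and your existing counts should help separate the causes.

- Compare the two rounds' pre-starvation counts first. If the 300 missing genes and the old enriched hits were already scarce in round two, re-expansion lost them. Slow growers often survive starvation well, so this hits the enriched side hardest. Go back to the original stock.
- Rescore both rounds using only guides well covered in both, normalised to non-targeting controls. If agreement recovers, representation was the main problem. If not, suspect the medium or kill depth.
- Check whether guides for each new enriched gene agree. Lone winners shared across replicates suggest hitchhiking mutations in the stock, so require at least two guides.

Before round three, run a small CFU time course with both stocks in both media, if any old batch remains, matching harvest OD and washes. That shows whether survival follows stock or medium. Then use one medium batch, time the harvest for about 10% survival, and keep at least 500 survivors per guide. The sensitising hits that held up are worth validating now.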